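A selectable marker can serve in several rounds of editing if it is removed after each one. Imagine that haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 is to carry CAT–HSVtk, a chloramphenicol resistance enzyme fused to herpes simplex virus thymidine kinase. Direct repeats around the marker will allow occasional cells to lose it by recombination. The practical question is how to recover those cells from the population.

The standard way to kill cells expressing this kinase is ganciclovir, but Ha1 with CAT–HSVtk is only mildly slowed by as much as 2 mg/mL. Marker-bearing cells therefore continue to dominate. Select instead with 10 µg/mL 5-fluoro-2′-deoxyuridine in chloramphenicol-free medium. In this strain, that treatment kills most carriers within a week and leaves wild type alive. Retain the culture even when it appears dead, because cells without the marker need roughly three weeks to grow out. Survival does not establish excision, so finish by isolating clones and confirming the loss by PCR.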